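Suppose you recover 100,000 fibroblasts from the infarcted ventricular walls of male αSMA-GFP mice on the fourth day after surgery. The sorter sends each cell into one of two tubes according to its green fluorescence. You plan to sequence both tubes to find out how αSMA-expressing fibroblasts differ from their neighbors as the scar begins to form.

Each cell makes αSMA and GFP separately, so they need not become detectable together. Among N fibroblasts, let a fraction p contain αSMA, and let a fraction s of those show GFP. Then Nps true positives enter the green tube, while Np(1 − s) enter the dark tube.

If true positives form a fraction v of the green tube, it holds Nps/v cells, leaving N(1 − ps/v) dark cells. The αSMA-positive share of the dark tube is therefore:

c = p(1 − s) / (1 − ps/v).

At day 4, expect s near 0.2 and v near 0.9. Assuming p is 0.5, your dark tube holds about 89,000 cells, including 40,000 myofibroblasts. Even perfect v barely helps, because the missed cells drive the error. By day 10, s and v can both exceed 0.9.

These values have thin support, so measure all three fractions by co-staining on your harvest day. Aim for s and v above 0.9 and c below 0.1. Failing that, sort fixed cells on αSMA protein after checking RNA quality, or choose a later day that passes.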